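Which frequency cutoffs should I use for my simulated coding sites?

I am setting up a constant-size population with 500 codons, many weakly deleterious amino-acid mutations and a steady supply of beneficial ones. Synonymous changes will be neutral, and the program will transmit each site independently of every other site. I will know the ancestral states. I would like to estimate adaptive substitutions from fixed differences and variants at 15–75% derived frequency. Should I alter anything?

Independent transmission of every site is what settles this. A beneficial mutation in your program rises without taking any other mutation along.

The 15–75% window runs into trouble in simulations where a gene is inherited as one block and holds many weakly deleterious mutations. Sweeps there carry some of them to fixation, and the McDonald–Kreitman calculation labels them adaptive. Extending the window to all unfixed variants from 15% upward lessens that inflation. You have the deleterious mutations and the beneficial ones, but no linkage between them, so there is no hitchhiking to correct.

Use the standard calculation. Let PA and PS be your amino-acid and synonymous variant counts within 15–75%, and let kA and kS be the matching substitution counts. The adaptive estimate is kA − kS × PA/(PS + 1).

Independence does not remove every bias, since deleterious variants that drift into the window can still pull the estimate down, but raising the upper cutoff is no remedy for that. Keep your cutoffs at 15% and 75%.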